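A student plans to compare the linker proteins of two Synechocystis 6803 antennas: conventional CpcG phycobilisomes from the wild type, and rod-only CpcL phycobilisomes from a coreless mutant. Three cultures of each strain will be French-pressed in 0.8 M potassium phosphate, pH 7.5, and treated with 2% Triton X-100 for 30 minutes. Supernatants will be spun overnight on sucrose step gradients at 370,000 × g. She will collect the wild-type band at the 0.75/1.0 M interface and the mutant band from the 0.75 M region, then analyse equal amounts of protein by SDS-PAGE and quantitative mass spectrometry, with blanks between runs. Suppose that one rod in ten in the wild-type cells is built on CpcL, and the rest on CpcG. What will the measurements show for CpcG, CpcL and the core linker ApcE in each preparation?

The straightforward expectation is that the wild-type band contains CpcG and ApcE, while the mutant band contains CpcL and lacks the core.

Because wild-type cells also make CpcL rods, these could blur the comparison if they travelled with the conventional antennas. However, a complete phycobilisome is roughly 5 to 6 MDa, whereas a single rod is roughly 1 MDa or less and sediments much more slowly. High phosphate keeps the large complexes intact, and Triton releases CpcL rods from the membrane, so most should remain above the collected interface. Even complete co-purification would give only about one CpcL per nine CpcG, and the gradient should reduce that considerably.

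The expected contrast therefore holds. The wild-type preparation will show abundant CpcG and ApcE, with CpcL at trace levels or undetected. The mutant preparation will show strongly enriched CpcL, no ApcE above background, and little or no CpcG, which has no core to dock onto. A few CpcL peptides in the wild-type sample would not change that interpretation.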